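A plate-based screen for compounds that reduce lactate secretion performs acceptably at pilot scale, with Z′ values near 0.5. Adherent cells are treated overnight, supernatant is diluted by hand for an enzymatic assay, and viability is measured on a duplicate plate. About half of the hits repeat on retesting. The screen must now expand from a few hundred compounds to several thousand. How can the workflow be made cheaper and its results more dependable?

Measure lactate and viability in the same well and eliminate hand dilution, which halves the culture plates and removes two sources of noise.

1. Move to 384-well plates with automated dispensing and transfer.
2. After treatment, wash into well-buffered medium containing compound and dialysed serum. Collect after roughly one hour, timed to keep undiluted samples in range.
3. Normalise to Hoechst nuclear counts and flag toxic wells.
4. Replace kits with a bulk lactate oxidase, peroxidase and Amplex Red mix.
5. Distribute vehicle and glycolysis inhibitor controls across every plate, correct positional effects, and aim for Z′ above 0.6 before scaling. Lactate build-up offsets partial transporter inhibition in some lines, so check whether yours detects a known export blocker.
6. Screen once at 10 µM, then retest hits in triplicate dose response.
7. Exclude assay interference using cell-free lactate, and confirm with an LDH-based assay. Check confirmed hits for intracellular acidification, which itself slows glycolysis.

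Without automation, keep 96-well plates and borrow a 96-channel pipette.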